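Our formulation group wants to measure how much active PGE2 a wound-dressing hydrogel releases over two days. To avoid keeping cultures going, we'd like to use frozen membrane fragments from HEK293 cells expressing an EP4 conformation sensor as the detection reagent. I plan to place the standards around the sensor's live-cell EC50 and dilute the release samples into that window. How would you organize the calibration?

The usual shortcut is to borrow the live-cell range, but it can leave most of your standards at the foot of the membrane curve. PGE2 is around 25-fold less potent at this sensor in freeze-thaw fragments. Weaker binding accounts for at least part of that, although why binding weakens is unknown. Leaving out detergent, matching buffer ions or supplying ATP and GTP won't prevent it. Experience is mixed from one laboratory to another, so find out what your own reagent does.

Set up living cells and thawed fragments on one instrument, in identical buffer with identical albumin. Record a baseline for each. Add PGE2 standard at ten times the live-cell EC50 and read the settled response, then bring it to a saturating concentration and read again. Finish with an extra addition, which should change nothing in either sample. If the signal grows, raise your saturating dose and repeat.

Divide each sample's first response by its saturated response, both measured from baseline. Living cells should come out at about 90% or higher. If they don't, sort out the stock and the reference EC50 before going on.

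Should the fragments also reach about 90%, keep the standards you planned. Should they barely move at any dose, look at their raw baselines first, as stronger standards cannot make an unresponsive sensor work.

If they respond well but the first dose falls clearly short, plan initially for an EC50 10 to 30 times the live-cell value. That is only a starting estimate, so spread the standards from 0.3 to 1,000 times the live-cell EC50 and fit a complete curve in the fragments. Choose your routine standards from this curve, dilute the hydrogel samples onto its steep portion, and read their concentrations against standards run on the same membrane batch.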